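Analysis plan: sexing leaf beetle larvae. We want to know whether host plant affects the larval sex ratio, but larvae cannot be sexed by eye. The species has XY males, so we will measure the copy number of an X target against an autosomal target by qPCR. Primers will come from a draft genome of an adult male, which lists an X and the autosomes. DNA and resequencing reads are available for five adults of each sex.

Both targets will be chosen by measured depth. A male assembly with no listed Y can carry long Y blocks within its X or autosomes. An "X" target in such a block would fail in females instead of showing two copies, and we might discard those larvae as poor extractions.

1. We will scale each adult's coverage to its autosomal depth, retaining positions without reads. Requiring coverage in both sexes would erase the evidence.
2. Along every chromosome, we will calculate S = 1 − (mean female depth / mean male depth), widening windows until autosomal values settle.
3. The X target must come from a stretch near −1, and the reference from an autosomal stretch near 0.
4. Windows above about 0.7, where females have under 30% of male depth, will be set aside as candidate Y and tested for male-specific PCR products. Intermediate windows will also be avoided, since real Y can score lower.
5. We will validate the finished assay on adults of known sex.

How often assemblies contain this error is unknown, so our own plots will decide.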